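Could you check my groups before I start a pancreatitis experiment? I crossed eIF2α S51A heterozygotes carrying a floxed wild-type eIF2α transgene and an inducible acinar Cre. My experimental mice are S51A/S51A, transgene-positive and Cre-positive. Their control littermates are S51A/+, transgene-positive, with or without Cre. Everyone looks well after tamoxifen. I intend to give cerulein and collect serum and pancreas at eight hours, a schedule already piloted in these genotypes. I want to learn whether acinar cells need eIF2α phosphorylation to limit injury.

Your controls are suitable. The thing to check in this kind of colony is whether the reference animals get all their phosphorylatable eIF2α from the transgene. That happens when Cre-negative S51A homozygotes serve as controls. They can look normal and express plenty of transgene mRNA while making too little wild-type protein to withstand acute stress. Their own injury then makes the pathway seem less important than it is.

Your controls are S51A/+, so each retains a native wild-type allele, whether or not Cre removes the transgene. Their stress response does not depend on a rescue.

Go ahead with the eight-hour collection. Give all groups the same tamoxifen course and recovery period, balance them for sex and litter, and include saline-injected animals. Confirm transgene deletion in the pancreas, measure serum amylase and lipase, and have the sections scored blind. Compare the deleted homozygotes with the heterozygous controls, and use the two heterozygous groups to see whether Cre activity or transgene loss has any effect of its own.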